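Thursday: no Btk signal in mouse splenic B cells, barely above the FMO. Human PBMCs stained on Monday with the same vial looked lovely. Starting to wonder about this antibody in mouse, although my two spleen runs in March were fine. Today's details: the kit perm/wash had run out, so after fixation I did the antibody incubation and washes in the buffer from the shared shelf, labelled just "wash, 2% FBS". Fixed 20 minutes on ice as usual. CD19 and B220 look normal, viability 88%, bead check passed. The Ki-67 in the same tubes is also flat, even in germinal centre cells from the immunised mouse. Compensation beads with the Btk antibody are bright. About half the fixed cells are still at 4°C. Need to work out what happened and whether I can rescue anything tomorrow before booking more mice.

Most likely I never permeabilised the cells. "Wash, 2% FBS" sounds like ordinary staining buffer, and the kit's saponin needs to be present during both antibody incubation and washes. That would explain Btk and Ki-67 failing together while surface markers look normal. The March runs argue against a species problem, and the bright beads show the fluorophore is fine.

The remaining fixed cells should be rescuable. Tomorrow I'll borrow kit perm/wash or make 0.1% saponin in PBS with 0.5% BSA, permeabilise for 15 minutes, stain for 30 to 45 minutes, and wash twice in the same buffer. I'll run a small aliquot first, alongside one in the shelf buffer, each with an FMO, plus human PBMCs if available. Btk returning only with saponin would settle it, and T cells should provide an internal negative.

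If both markers stay flat, I'll try another aliquot with Foxp3-type buffer or 0.1% Triton X-100 for ten minutes, checking that the surface stains survive. Ki-67 often prefers stronger permeabilisation anyway. If Ki-67 returns but Btk doesn't, storage may have hurt the epitope, so I'd test fresh spare splenocytes before blaming the antibody.

Rescued intensities won't be directly comparable with March's. No need to book mice yet, but I do need to reorder perm/wash.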